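A microbiologist naturally assumes that mutating a few bases in a regulatory RNA breaks one contact with its target. But those bases may pair at two sites. Both contacts break, repairing one restores nothing, and a real interaction is dismissed.

A biochemist may similarly trust a mutant of yeast's origin recognition complex, which prepares DNA for copying, to lose only ATP hydrolysis. In demanding buffers its DNA binding weakens too, and hydrolysis gets the blame. Each has made one change with two consequences.

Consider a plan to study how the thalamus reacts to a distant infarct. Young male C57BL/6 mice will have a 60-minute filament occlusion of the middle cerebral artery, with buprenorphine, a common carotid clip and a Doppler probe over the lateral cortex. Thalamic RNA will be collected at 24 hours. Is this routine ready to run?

The clip corresponds to the mutation, and the unnoticed second loss is posterior cerebral flow, which depends on the carotid in roughly half of this strain. Your supposedly distant tissue could itself be ischemic, and you would call its injury a remote response. That probe would never tell you.

So revise it. Clipping can add thalamic and hippocampal infarcts, approximately doubling lesion size. Keep the common carotid flowing, restrict collaterals with a temporary pterygopalatine tie, and choose a 1.5 mm coating, because a long one can obstruct the posterior artery anyway. Experience is mixed across labs, so section pilot brains before grinding up any thalamus.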